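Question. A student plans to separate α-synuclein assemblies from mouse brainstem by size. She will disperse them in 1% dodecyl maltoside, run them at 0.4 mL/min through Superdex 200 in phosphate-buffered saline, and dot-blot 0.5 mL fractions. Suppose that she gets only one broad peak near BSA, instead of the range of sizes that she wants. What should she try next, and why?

Model answer. The sample and the mobile phase differ in their ability to keep material off surfaces. Elution reports size only if nothing binds to the column. If particles bind, and are then lifted off by a slower component of the sample, large and small ones can all emerge at that component's position.

The slower component here would be the detergent micelles. A single peak could therefore conceal a wide range of assemblies and wrongly suggest that all are small. Adding detergent to the sample might sharpen it without making it any more informative.

This can happen with detergent-treated prions. Protease-resistant particles from late-disease brain can elute near BSA, probably released by micelles, yet sediment at hundreds of kilodaltons or more. Early-infection prions, however, can really be small. Results vary between laboratories, and α-synuclein needs its own test.

She should first rerun the sample with dodecyl maltoside in the mobile phase, where movement toward the void would suggest adsorption. Light scattering is a poor referee, because abundant micelles can supply most of the signal. She should instead put both the load and the peak on density-matched velocity gradients, including one with detergent, alongside monomer and size standards. If the protein sediments well past the small standards, she should report that bound and take her size classes from the gradient.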